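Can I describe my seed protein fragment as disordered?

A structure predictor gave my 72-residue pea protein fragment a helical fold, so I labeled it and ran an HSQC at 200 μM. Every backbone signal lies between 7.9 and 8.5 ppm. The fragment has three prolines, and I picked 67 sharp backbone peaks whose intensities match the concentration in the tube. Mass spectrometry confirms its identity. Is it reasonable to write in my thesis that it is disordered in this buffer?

Yes, report it as disordered under these conditions. A clustered spectrum misleads when a folded protein aggregates, because its core peaks broaden away and only the mobile parts remain visible. That leaves signals missing, and calls for another spectrum at about 20 μM with up to 10 mM CHAPS. You should have 72 − 3 − 1 = 68 peaks, and you found 67, sharp and at full strength. There is no unseen core to recover. Give the count alongside the narrow shift range in your thesis.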